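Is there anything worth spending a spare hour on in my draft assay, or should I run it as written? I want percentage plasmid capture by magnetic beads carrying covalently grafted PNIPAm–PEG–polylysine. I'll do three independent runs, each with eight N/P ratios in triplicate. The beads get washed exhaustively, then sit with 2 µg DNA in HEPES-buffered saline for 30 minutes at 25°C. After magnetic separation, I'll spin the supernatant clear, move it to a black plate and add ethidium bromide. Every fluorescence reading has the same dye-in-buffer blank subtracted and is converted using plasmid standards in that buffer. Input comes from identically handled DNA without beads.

You are measuring capture by what disappears from solution, so anything else that lowers ethidium fluorescence would count as captured DNA. The most serious candidate is free polylysine, which condenses plasmid and excludes the dye. Soluble complexes could then stay in the supernatant while reading as absent, and the error would grow with N/P ratio, just like real binding. But that needs a supply of free polymer. Yours is covalently grafted, the exhaustive washing removes adsorbed chains, and half an hour in HEPES-buffered saline at 25°C gives little reason to expect cleavage.

Carried-over beads could scatter or absorb light, which would make a single blank inappropriate across different bead amounts. You follow the magnet with a clearing spin, though, so what reaches the plate should be essentially buffer and unbound plasmid. The common blank and the standards in that buffer match it. Free plasmid will not pellet in an ordinary clearing spin, and DNA that comes down on stray beads properly belongs in the captured fraction.

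Losses to tube walls and transfers are accounted for by taking input from identically handled DNA without beads. Using plasmid for the standards also avoids the difference in dye binding you could get with linear DNA. As for the PNIPAm, 25°C is comfortably below its usual transition near 32°C. Ordinary saline lowers that only slightly, while the hydrophilic blocks tend to raise it, so you are unlikely to be working on the edge of a collapse.

Near complete capture, the remaining signal will approach the blank, but with 2 µg going in, that should affect only fine distinctions at the top of the curve. Eight ratios can describe its shape, and three independent runs will show reproducibility beyond the pipetting scatter in your triplicates.

None of this leaves a gap worth the spare hour. Run it as written.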